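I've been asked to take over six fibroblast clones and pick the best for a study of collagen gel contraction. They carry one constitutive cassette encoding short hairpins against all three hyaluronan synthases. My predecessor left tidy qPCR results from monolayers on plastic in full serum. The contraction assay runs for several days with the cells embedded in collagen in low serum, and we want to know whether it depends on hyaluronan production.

What I need to know is which synthases stay down inside the gels. Changing both the matrix and the serum could change how the family is regulated, and a target that looks silenced on plastic might recover or overshoot despite continuous hairpin expression. I know this concern from limited fungal evidence, so I'll test it in these cells before dropping any clone.

I'll follow parental cells in gels to choose early and late harvests covering all three genes. Then I'll embed the six clones, parental cells and empty-vector cells in three independent preparations. Each synthase gets its own assay, with primers away from the hairpin sites.

I'll subtract the mean Cq of stable references from each target Cq, then subtract the same quantity for parental gels of that age. That is ΔΔCq, and 2^(−ΔΔCq) gives relative expression if amplification is near 100% efficient.

I'll choose on individual genes, watching the most abundant especially. During contraction, I'll recheck transcripts, measure hyaluronan and look for agreement between clones. If one synthase escapes, normal contraction won't show that hyaluronan is unnecessary.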